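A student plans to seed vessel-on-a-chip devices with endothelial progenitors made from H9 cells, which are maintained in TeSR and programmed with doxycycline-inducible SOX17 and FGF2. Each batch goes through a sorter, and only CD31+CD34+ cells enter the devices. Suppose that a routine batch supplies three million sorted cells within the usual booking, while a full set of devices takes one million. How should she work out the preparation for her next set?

A sorted cell count arises from three quantities: the number of cells harvested, the fraction that converted, and the fraction of those recovered by the sorter.

Usable cells = harvested cells × CD31+CD34+ fraction × sort recovery.

The maintenance medium enters through the second term. H9 cells grown for several passages in E8 become about 90% CD31+CD34+ with SOX17 and FGF2, whereas TeSR-grown cells convert less efficiently. When the harvest is used unsorted, or converted cells are scarce, that is a good reason to move to E8 before induction.

Here, however, the sorter sets the purity of what enters the devices, and the product of the three terms is already three times the demand. Raising the second term would only enlarge the surplus. The usual preparation therefore follows.

1. Maintain the cells in TeSR. On day 0, at 10% confluence, change to Advanced DMEM/F12 with 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid.
2. Supply doxycycline at 1 μg/mL on days 0–3 and 5 μg/mL on days 3–5, with fresh medium daily.
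3. On day 2, dissociate with Accutase for 5 minutes at 37°C. Replate on iMatrix-511 at 18,000 cells/cm² with 5 μM Y-27632.
4. Include 25 ng/mL FGF2 from replating until harvest. More brings no benefit, and neither VEGF nor EGF can replace it.
5. Harvest on the usual day. If that day ever needs choosing again, compare CD31/CD34 staining on days 5 and 8.
6. Sort for CD31 and CD34 together, since incompletely converted cells can carry CD34 and VE-cadherin without CD31. Count the collected cells and seed the devices.

With three million cells available and one million required, she should keep her cultures in TeSR and prepare the next batch as usual.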